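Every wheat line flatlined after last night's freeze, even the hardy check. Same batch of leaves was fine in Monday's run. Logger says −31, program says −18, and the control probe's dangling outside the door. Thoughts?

The dangling probe is almost certainly the cause. The controller was reading room air, so it kept cooling and took the leaves to −31 °C, enough to kill even the hardy check. Discard this run for ranking purposes and repeat it.

1. Save the logger trace and note the fault. Continuous cooling through the programmed hold would confirm the explanation.
2. Put the probe back at sample height, clear of the walls, and clip its cable so the door can't pull it out. Check that the door seals.
3. Run the program with dummy bags and the logger beside the probe. They should agree within about 1 °C. If it still overshoots, check both sensors in ice slurry, and if they read correctly, have someone look for a stuck relay.
4. Read an unfrozen leaf to clear the fluorometer. An Fv/Fm around 0.75 to 0.83 is healthy, though winter leaves can run a little lower.
5. Rerun at −18 °C with both checks and unfrozen controls. Use fresh leaves if you can, since this batch has been stored since Monday. Otherwise use spares kept cold and dark, and treat them as a separate run.

Monday's data should stand if its trace looks normal. If the chamber has an independent low-temperature cutoff, set it about 3 °C below your target, and add probe position to the checklist on the door.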